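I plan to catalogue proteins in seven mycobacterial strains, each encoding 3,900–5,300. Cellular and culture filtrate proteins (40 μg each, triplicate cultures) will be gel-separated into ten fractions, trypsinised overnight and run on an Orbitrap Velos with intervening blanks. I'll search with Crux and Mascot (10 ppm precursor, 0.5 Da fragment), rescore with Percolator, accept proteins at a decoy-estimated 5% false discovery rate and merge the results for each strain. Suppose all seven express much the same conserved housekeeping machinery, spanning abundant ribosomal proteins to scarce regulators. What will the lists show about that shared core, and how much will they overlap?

Each list will be an abundance-biased sample of what is expressed. Ribosomal proteins and chaperones yield plenty of peptides, whereas scarce regulators are selected for fragmentation only intermittently. Ten fractions and three cultures reduce this undersampling without removing it.

The 5% threshold could pad the lists, but among 2,500 proteins it implies about 125 false entries, against roughly 25 at 1%. Merging can raise that, so re-estimate the protein-level rate afterwards. Errors would need to be several times commoner to change the broad picture, and will mostly inflate the apparently strain-specific entries.

The medium matters too. Albumin from ADC or OADC would consume most of your 40 μg of filtrate protein, so use a protein-free medium. Even then, the shared core comes mainly from the cellular fraction, and the gel removes most detergent and salts.

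Expect substantial but incomplete overlap once you map orthologues. As rough estimates, you might identify 2,000–3,000 proteins per strain, with 70–85% shared between close pairs and perhaps 1,500–2,000 found in all seven. Translation, folding and central metabolism will appear consistently, while scarce regulators and small or membrane proteins will be patchy. The intersection will understate the true core, and absence from one list won't establish absence of expression.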